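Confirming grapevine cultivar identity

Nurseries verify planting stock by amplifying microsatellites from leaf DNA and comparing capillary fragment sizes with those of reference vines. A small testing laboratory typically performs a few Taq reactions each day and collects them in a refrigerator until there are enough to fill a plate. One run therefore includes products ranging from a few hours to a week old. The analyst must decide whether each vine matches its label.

Batching is dependable only if the products stay the same length while they wait. Refrigeration does not guarantee this, because Taq can attach a further untemplated nucleotide to the A-tailed fragment, N. At sensitive markers, the resulting N+1 peak may be roughly a quarter as high as N within a week. At room temperature it can supplant N in days, making a correctly labeled vine appear mismatched.

Each reaction should therefore be stabilized when cycling ends. Use storage at −20°C, three volumes of formamide, or EDTA at about 3 mM; 1 mM is inadequate. Protection lasts about a week, and longer holds should be verified. Limit polymerase and final extension to what eliminates incompletely tailed product, and be cautious with primer tails that promote adenylation, since all three can favor N+1.

These expectations rest on limited experience with human markers. To assess a grapevine panel, size an aliquot immediately, then rerun stabilized and untreated portions after the longest expected delay. Express conversion as H(N+1)/[H(N) + H(N+1)], where H is peak height. Always identify N from the fresh trace, since fully converted product also gives a single peak.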